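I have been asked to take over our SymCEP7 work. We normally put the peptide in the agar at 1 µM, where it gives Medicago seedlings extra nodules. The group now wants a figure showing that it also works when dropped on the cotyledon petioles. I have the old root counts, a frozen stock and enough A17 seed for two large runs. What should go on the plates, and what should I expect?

My first thought is to keep 1 µM, but on petioles that should give fewer, later nodules than water. Roots hold most of the peptide outside the endodermis. A petiole drop bypasses that barrier on the way to CRA2 in the shoot vasculature, which probably explains why promotion occurs at just 10 pM to 10 nM. At 100 nM I should expect nothing detectable.

So I will run water and tenfold steps from 1 pM to 1 µM, with about 24 plants each and 10 nM as my positive control. Seedlings go on sloped, nitrogen-free agar, shoots clear. At four days old they get 10 µl, topped up daily for five days without runoff.

I must start by inoculation. A day later appears too late, though evidence on timing is thin, and a delayed group would check it. Any root comparison needs a 48-hour head start.

I will count early and at 14 days, test each dose against water two-sided, and repeat independently. A single trend line would hide the reversal.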